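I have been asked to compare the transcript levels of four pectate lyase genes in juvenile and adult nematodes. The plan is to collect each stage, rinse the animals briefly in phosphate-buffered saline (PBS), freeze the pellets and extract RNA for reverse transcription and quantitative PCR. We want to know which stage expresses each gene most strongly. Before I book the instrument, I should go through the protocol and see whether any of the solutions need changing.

Seeing PBS and pectate lyase on the same page makes me pause. When purified nematode pectate lyases are infiltrated into *Nicotiana benthamiana*, PBS can make a destructive one look nearly harmless. If that were my job, I would move each protein into a phosphate-free buffer near its own pH optimum and put a buffer-only patch next to it.

But what I am measuring is RNA. The PBS only washes debris off intact animals, and it is removed before extraction. No enzyme goes into a leaf or meets a substrate, so none of my signal depends on pectate being cleaved. The pH that each encoded protein prefers has no bearing on how its transcript amplifies.

My effort belongs in the usual places. I will keep the rinse short and identical for both stages, freeze promptly, treat the RNA with DNase and include controls without reverse transcriptase. I will normalize to reference genes that are stable across stages, using independent collections as replicates. The PBS rinse stays as written for all samples.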